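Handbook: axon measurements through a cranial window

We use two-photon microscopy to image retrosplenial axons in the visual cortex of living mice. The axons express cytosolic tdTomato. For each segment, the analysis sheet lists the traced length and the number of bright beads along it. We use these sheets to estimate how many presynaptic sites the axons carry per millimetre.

1. Divide the bead count N by length L and call it raw varicosity density. A fill shows volume on any microscope, so swellings without synapses get counted and synapses on smooth shaft get missed.
2. If your claim concerns synapses, fix the tissue and relocate imaged axons in volume electron microscopy, using vessel branch points as landmarks. Calibrations from fixed confocal images may not transfer to live imaging.
3. Measure p, the fraction of counted beads that are synaptic. Search the shafts too, because you also need s, the fraction of presynaptic sites you detected optically.
4. Calculate bouton density as p × N / (s × L). Carry the uncertainty in both fractions and resample mice, since animals vary.
5. Without calibration, give raw density with a labelled sensitivity range, because the errors need not cancel. Assuming p = 0.5–1 and s = 0.7–1 gives about 0.5–1.4 times the raw value.
6. Check any borrowed factor on your own axons. Labs obtain different fractions, and whether pathway or method is responsible remains untested.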